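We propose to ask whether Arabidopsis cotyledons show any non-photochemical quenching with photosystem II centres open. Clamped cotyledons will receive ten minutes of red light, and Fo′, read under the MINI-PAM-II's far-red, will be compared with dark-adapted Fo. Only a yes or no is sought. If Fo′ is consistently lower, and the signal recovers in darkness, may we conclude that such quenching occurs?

I considered whether the fluorometer itself could generate this result, since its settings differ between the two readings. An instrumental side effect can be mistaken for biology, and this model has a known one: its far-red can make the measuring light slightly stronger. That raises Fo′ and causes open-centre quenching to be underestimated.

To give a false yes, however, an artefact would have to lower Fo′. This one works against the proposed finding, as would incomplete reopening of centres. It may well shrink the observed drop, but it cannot create one, and you make no claim about magnitude.

The conclusion would stand. Run the comparison as written, without a far-red calibration, and report a consistent, reversible fall as evidence of quenching at open centres.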